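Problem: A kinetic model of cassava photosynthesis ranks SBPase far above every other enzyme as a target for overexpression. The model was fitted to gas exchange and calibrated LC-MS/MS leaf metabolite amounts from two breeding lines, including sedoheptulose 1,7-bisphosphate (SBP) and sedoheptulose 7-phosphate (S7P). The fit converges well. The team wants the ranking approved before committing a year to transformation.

Possible cause: The model treats all measured SBP as substrate available to SBPase. In cassava, around half may take no part in the cycle, judging by its failure to label in ¹³CO₂. Given too much substrate for the observed flux, a fit can make the enzyme look slow and promote it as a target. Recalibrating will not help, because standards expose neither a separate pool nor a compound with identical analytical behaviour.

Remedy: Validate the SBP input before approving the ranking.

1. Refit with the SBP measurements and any ratios containing them omitted. If SBPase loses its lead, the recommendation depends on an unvalidated number.
2. Label leaves from both lines with ¹³CO₂ at ambient concentration in humidified air, holding light and temperature at growth values. Freeze-clamp a series spanning ten seconds to sixty minutes, avoid shading, and include unlabelled leaves.
3. Quantify the full isotopologue distributions of SBP, S7P and other intermediates. Remove the natural abundance contribution, then compute E = Σ(i × mᵢ)/n, where mᵢ is the share of molecules with i labelled carbons out of n.
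4. Inspect the plateaus. Poor labelling throughout calls for a check of gas supply and photosynthesis. SBP that matches its neighbours can enter the model unchanged. Lasting unlabelled SBP beside well-labelled S7P needs correction.
5. Estimate f ≈ 1 − m₀ for each compound at its plateau, and compare it with E divided by the enrichment of well-labelled intermediates. Do this separately for each line. Simply halving SBP is unsafe because variation among cultivars is untested.
6. Refit using SBP × f_SBP and S7P × f_S7P. Present the raw and corrected ratios with the rankings they produce.

Limits: The correction is an inference that assumes one fully renewed pool and one that stays unlabelled. A ranking that survives makes SBPase a reasonable candidate. Its control over flux is established only by measuring assimilation after its activity has been changed.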